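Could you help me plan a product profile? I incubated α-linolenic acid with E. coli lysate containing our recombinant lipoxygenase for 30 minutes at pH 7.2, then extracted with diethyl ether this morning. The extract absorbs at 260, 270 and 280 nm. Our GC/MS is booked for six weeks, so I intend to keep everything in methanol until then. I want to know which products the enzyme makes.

That triene spectrum could signal a leukotriene A-type epoxide. Although leukotriene A4 hydrolyzes within seconds, your substrate's 15,16-epoxytriene apparently survives neutral incubation and ether extraction. Methanol would slowly turn it into a 1:1 pair of 9-methoxy-16-hydroxy artifacts.

Dry the extract today, evaporate it without heat or acid, and store it in dry acetonitrile under argon at −80°C. This precaution is untested, so run a fresh portion by HPLC for reference. Keep one aliquot in methanol. An equal pair growing only there indicates that epoxide survived.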